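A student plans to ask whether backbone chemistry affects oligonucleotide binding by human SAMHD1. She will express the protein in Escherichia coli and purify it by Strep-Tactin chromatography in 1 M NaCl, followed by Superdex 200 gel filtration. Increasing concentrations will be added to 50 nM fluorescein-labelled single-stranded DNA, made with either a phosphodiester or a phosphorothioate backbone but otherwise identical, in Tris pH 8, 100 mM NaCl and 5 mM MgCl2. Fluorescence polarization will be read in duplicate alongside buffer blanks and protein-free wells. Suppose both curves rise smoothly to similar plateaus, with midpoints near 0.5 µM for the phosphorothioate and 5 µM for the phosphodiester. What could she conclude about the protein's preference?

Polarization rises when the small labelled DNA binds the much larger protein and tumbles more slowly. The probe, at 50 nM, is tenfold below even the lower midpoint, so little of the added protein is used up by binding and the midpoints approximate apparent dissociation constants. The sequence, label and buffer are shared, leaving the backbone as the variable.

One thing to consider is that phosphorothioates resist nucleases. With Mg2+ present, an E. coli nuclease carried through purification could selectively cut the phosphodiester probe and make it seem to bind poorly. To produce a tenfold shift, however, it would have to destroy much of that probe before the reading. Because any contaminant is added along with SAMHD1, the damage would be greatest at the highest protein concentrations. Small fluorescent fragments tumble quickly, so the phosphodiester curve would level off low or turn downward.

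Instead, it rises smoothly to about the same plateau as the resistant probe. Most of the label is therefore still on DNA that can bind, even in the wells with the most protein. This fits the purification, since Strep-Tactin is selective, 1 M NaCl strips away nucleic acids and proteins associated with them, and gel filtration adds a further separation. Degradation is not a credible explanation for the gap.

A tenfold shift is also far larger than ordinary pipetting or reading error, although duplicates support only an approximate ratio. Any error in the active protein concentration affects both curves alike.

She can conclude that, for this sequence and under these conditions, SAMHD1 prefers the phosphorothioate backbone, binding it roughly ten times more tightly, with apparent dissociation constants of about 0.5 µM versus 5 µM for the phosphodiester.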